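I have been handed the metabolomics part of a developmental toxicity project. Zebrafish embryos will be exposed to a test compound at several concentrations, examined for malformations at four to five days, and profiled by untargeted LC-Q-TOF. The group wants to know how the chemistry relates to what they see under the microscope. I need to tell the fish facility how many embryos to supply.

My instinct is to order hundreds and fill each tube. But what would I write in the morphology column for such a sample? Siblings at the same dose can be delayed, swollen or normal, with different profiles, and I could never unmix them.

Do I even need that much tissue? A sensitive Q-TOF can return about the same number of quality-filtered features from one larva as from ten. Not every lab finds this, so my first job is to run one, two and ten, each in 500 µL of 80% isopropanol. I will compare counts after filtering and check the metabolites we care about.

If singles hold up, one scored larva is my replicate. About 16 embryos per concentration, in separate wells, should leave 8–12 survivors to analyze, both normal and abnormal. I also need vehicle controls from that clutch, plus spares for my only pool, a technical reference diluted to one larva equivalent.

Each score must follow its tube onto the principal component plot. Badly affected fish may dominate the first components, so I will search later ones for treatment patterns.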